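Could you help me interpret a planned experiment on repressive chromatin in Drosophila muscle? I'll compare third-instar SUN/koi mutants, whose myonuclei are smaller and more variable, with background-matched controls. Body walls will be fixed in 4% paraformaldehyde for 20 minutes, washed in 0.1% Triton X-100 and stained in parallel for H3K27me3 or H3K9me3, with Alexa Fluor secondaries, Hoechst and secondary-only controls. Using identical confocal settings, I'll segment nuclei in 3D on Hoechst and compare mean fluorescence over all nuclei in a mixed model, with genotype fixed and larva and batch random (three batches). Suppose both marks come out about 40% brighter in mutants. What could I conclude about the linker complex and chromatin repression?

I first ask what mean fluorescence measures, which is accessible epitope per unit volume. Parallel staining and identical settings cancel technical differences, but nuclear volume differs by genotype, so it won't cancel. The same amount of mark in a nucleus 29% smaller looks 40% brighter. That needs only about an 11% reduction in each dimension, which is very plausible for noticeably smaller nuclei. Two distinct marks rising equally is also just what concentration predicts, and random effects for larva and batch won't remove it.

Could I simply use total intensity? These myonuclei are polyploid, and smaller ones may have undergone less endoreplication. If DNA falls in proportion to volume, the concentration effect disappears, while totals fall regardless of methylation. So I need a measure of chromatin content.

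I could therefore conclude that both marks are more concentrated in mutant nuclei, but not that the linker complex limits repression. I would compare genotypes across their overlapping volume range and normalise each nucleus's integrated signal to Hoechst or, preferably, co-stained total H3. If H3 also rises about 40%, denser packing explains the result. An excess that survives would support more methylation per nucleosome, with target-gene expression still needed to show repression.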